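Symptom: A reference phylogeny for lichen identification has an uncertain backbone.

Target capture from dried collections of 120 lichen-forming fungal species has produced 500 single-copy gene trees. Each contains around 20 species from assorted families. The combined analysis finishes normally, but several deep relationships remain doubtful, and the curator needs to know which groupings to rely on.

Action: Check the fraction and distribution of absent species per gene. Here, about 83% are missing, in scattered positions. Hybrid weighted ASTRAL's lead over ASTRAL-III at 20–60% can reverse near 80%, so rerun the original gene trees through Asteroid, unweighted ASTER and ASTRAL-III. Mark disputed groupings as uncertain. Asteroid tends to be the most reliable of the three, and ASTRAL-III may degrade above 90%. If loci prove clade-restricted, prefer support-weighted ASTRID. These thresholds are loosely established, so verify borderline choices by simulating your own gaps.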